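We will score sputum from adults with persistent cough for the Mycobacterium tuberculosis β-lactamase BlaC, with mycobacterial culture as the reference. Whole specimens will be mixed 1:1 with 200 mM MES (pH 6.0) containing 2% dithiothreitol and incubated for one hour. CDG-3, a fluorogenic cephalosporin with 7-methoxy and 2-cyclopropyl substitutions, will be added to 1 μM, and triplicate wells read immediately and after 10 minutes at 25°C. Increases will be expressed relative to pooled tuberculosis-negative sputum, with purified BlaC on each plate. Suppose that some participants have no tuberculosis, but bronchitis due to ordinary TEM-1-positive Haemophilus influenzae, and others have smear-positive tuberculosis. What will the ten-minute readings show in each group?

The important detail is the pair of substitutions on CDG-3. TEM-1 readily hydrolyses an ordinary cephalosporin reporter such as nitrocefin, so with that kind of probe the Haemophilus specimens could look like tuberculosis. Here, the 7-methoxy group hinders turnover by common class A enzymes such as TEM-1, and the 2-cyclopropyl group adds further selectivity. BlaC has an unusually accommodating active site that accepts both.

To mimic tuberculosis, TEM-1 would have to be abundant enough to overcome a disadvantage of several orders of magnitude. Ordinary H. influenzae bronchitis is unlikely to supply that much, particularly with only 1 μM probe and ten minutes of reaction.

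The bronchitis specimens should therefore stay close to the pooled negative sputum, with a relative increase near one. Smear-positive tuberculosis specimens should generally rise clearly above it, tending to be higher with greater bacillary load, although scanty specimens may be borderline. With the purified BlaC control working, a clear rise will be scored as BlaC-positive and compared with culture.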